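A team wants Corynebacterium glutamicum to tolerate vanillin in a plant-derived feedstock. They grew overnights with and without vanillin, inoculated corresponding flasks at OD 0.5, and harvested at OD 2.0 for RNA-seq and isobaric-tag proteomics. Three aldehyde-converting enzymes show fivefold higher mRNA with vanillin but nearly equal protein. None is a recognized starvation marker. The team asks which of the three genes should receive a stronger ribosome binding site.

**1. Do these data identify any gene that needs better translation?**

They do not yet. The inherited biomass fraction is starting density divided by harvest density, so f = 0.25. Transcripts turn over within minutes, whereas stable proteins persist until growth dilutes them. Crucially, an untreated overnight may accumulate metabolites that induce the vanillin-responsive enzymes, while a treated overnight consumes its vanillin and relaxes. The control can thus begin with more enzyme. Preculturing in corresponding media allows this reversal, and it can affect genes unrelated to starvation. The team might be redesigning genes that already translate well.

**2. How can they tell whether inheritance is large enough to matter?**

They should calculate the expected ratio for a stable protein, [fT + (1 − f)r] / [fC + (1 − f)]. The mRNA ratio r is assumed constant, and T and C are the treated and control inoculum levels relative to steadily growing controls. Hypothetical values of T = 2 and C = 13 give 4.25/4, so fivefold induction almost vanishes.

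The essential step is measuring each enzyme in both inocula separately. Existing stationary-phase data from each medium are a weaker substitute. They should also look for abundant protein in both harvests despite scarce control mRNA. Because isobaric tags compress ratios, they should standardize RNA and protein log ratios separately before comparing them.

**3. What should happen before any constructs are ordered?**

They should sample after further dilution, ideally from exponential precultures. The control's inherited excess falls below 10% after log2[(C − 1)/0.1] doublings, or about seven for C = 13. If protein ratios approach transcript ratios, this reason for redesign disappears. Post-transcriptional regulation becomes more likely if the gap persists, the enzyme is short-lived, or inoculum levels cannot explain it. Support for carryover is circumstantial, so their interim report should describe transcript induction without detectable protein change after two doublings and name carryover as one possible cause.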